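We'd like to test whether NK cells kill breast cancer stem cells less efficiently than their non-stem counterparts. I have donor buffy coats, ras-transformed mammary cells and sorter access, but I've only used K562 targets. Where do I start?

Start with a four-hour flow killing assay on sorted fractions, keeping K562 as your positive control.

1. Isolate NK cells by Ficoll and negative selection. Culture overnight with 100 to 200 U/mL IL-2 or 10 ng/mL IL-15, since resting cells often kill mammary targets poorly.
2. Sort CD44-high/CD24-low and CD44-low/CD24-high targets. Rest them for 24 to 48 hours, or expand them, attached in DMEM:F12 with 10% serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both can stay stable for about a month, but this varies between labs, so recheck phenotype weekly and on assay day. Confirm stem enrichment by sphere formation.
3. Detach both with Accutase, since trypsin can strip NK ligands, and label with CellTrace Violet.
4. Plate 10,000 targets per low-attachment U-bottom well at effector ratios of 1:1, 3:1, 10:1 and 20:1, in triplicate. Include each target alone, aiming for under 15% spontaneous death.
5. Add viability dye and counting beads, then calculate surviving targets relative to each fraction's own control.

Pilot with one donor, then compare fractions within five or six, treating donor as the replicate. If K562 die but neither fraction does, extend to overnight. If suspension itself kills the targets, use adherent luciferase-expressing cells instead.

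Keep both fractions in the same medium, since sphere medium could alter ligands independently of cell state. In it, attached stem-like cells can also differentiate and non-stem cells can die. Save spare cells to stain for HLA class I, MICA/B, ULBPs and CD155. Together with NK CD107a, these help distinguish poor recognition from resistance to lysis.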